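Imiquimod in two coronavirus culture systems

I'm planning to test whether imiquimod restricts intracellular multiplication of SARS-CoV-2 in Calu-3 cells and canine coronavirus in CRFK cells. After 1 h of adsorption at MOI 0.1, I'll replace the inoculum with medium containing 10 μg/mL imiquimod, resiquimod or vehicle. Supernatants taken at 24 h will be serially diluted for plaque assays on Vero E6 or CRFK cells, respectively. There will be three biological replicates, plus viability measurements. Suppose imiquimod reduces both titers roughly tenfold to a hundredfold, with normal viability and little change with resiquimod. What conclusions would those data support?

Imiquimod at 10 μg/mL is about 42 μM, and resiquimod about 32 μM. Because treatment follows adsorption, neither should affect initial attachment, but released virus does sit in drug for hours.

Direct inactivation would have to destroy 90–99% of infectivity. Over an average residence of roughly 6–12 h, that requires a half-life of about 1–4 h. Drug molecules vastly outnumber virions, so supply is not limiting, but a plausible mechanism is lacking. Imiquimod is neither chemically reactive nor a detergent, and tens of micromolar is unlikely to disrupt envelopes. Carryover into the plaque assay is also minor: counting at roughly thousandfold dilution leaves about 40 nM, and even hundredfold dilution leaves only 0.4 μM, before the overlay is added.

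Timing limits the interpretation more. At MOI 0.1, about 10% of cells are initially infected at most, and a roughly 6–12 h cycle permits two or more rounds by 24 h. A three- to tenfold reduction per round could compound into the observed effect. Later rounds include entry in the presence of drug, which could matter for a weak base that accumulates in endosomes. However, SARS-CoV-2 enters Calu-3 cells mainly through TMPRSS2, making endosomal neutralization a poor explanation for both results.

The data would support the conclusion that imiquimod reduces infectious virus production in both systems without overt toxicity, most likely by acting within cells. The inactivity of resiquimod, a more potent TLR7/8 agonist, suggests a mechanism independent of those receptors, without proving it. The affected step would remain unidentified, and a single-cycle time-of-addition experiment measuring intracellular viral RNA would help locate it. A cell-free incubation of virus with drug would be a simple confirmation, with little loss relative to vehicle expected.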